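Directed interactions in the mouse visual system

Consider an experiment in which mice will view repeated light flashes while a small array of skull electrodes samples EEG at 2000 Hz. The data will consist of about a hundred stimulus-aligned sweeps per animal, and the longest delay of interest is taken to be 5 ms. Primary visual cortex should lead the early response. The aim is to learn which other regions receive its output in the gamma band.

A General Linear Kalman Filter can track these influences, but the stage at which sweeps are combined matters greatly. Fitted to all sweeps at once with ordinary constants, it fails to single out the known driver of whisker-evoked rat EEG at 1000–2000 Hz, however good the fit appears. Separate fits identify both driver and targets. Whether mouse visual responses behave alike is unsettled, so plan for the problem and check.

Use ten lags to span 5 ms, with both adaptation constants at 0.02. Fit every sweep separately, derive squared partial directed coherence from each fit, and take the mean over sweeps. These estimates adapt slowly, so compare their peaks with known visual latencies.

For the check, run the joint fit as well. Under each strategy, subtract the runner-up's outflow from that of primary visual cortex, and bootstrap the difference across mice. A strategy passes if its 95% interval lies above zero. A joint fit that passes with plausible latency may be kept, though false connections can remain. If neither passes, revisit preprocessing, order and constants. Otherwise, map the targets from the separate fits once they pass.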